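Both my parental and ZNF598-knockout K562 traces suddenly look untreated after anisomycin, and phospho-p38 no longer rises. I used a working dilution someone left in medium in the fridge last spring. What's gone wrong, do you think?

The anisomycin has almost certainly gone off. It loses activity in aqueous solution, and months in medium in the fridge is far beyond what I'd trust. Losing both the gradient response and phospho-p38 in both lines fits inactive drug well, because p38 activation comes through ZAKα and doesn't require ZNF598.

Discard that dilution and make a stock from powder, at 10 mg/mL in DMSO (about 38 mM). Keep single-use aliquots at -20 °C, and dilute into warm medium just before treatment. For low doses, make an intermediate dilution in DMSO so that you're pipetting a sensible volume.

Before spending more gradients, do a quick western on parental cells treated for 15 to 30 minutes with vehicle, fresh drug at your usual dose, and fresh drug at 1 µg/mL (about 3.8 µM) as a positive control. Include the old dilution if you want to confirm the cause. Lyse with phosphatase inhibitors, and blot for phospho-p38 and total p38. If fresh drug restores the signal, go straight back to your usual protocol. If only the positive control works, recheck your dilution arithmetic and titrate from about 0.1 to 1 µg/mL. Don't go much higher to be safe, since saturating doses stall all the ribosomes and give fewer collisions.

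Should fresh drug fail too, look at the cells next. Overgrown K562 translate poorly and respond weakly, so keep them at roughly 0.3 to 0.8 million per mL and feed them the day before. A well treated with 0.4 M sorbitol for 20 to 30 minutes is a useful check, because it activates p38 without needing collisions. If sorbitol works and your untreated polysomes look healthy, buy a new lot of anisomycin. If it doesn't, check the antibody and phosphatase inhibitors, then thaw an early vial.

Treat any runs that used the old dilution as uninterpretable, including earlier ones that seemed to work, as the real dose may have been falling for some time.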